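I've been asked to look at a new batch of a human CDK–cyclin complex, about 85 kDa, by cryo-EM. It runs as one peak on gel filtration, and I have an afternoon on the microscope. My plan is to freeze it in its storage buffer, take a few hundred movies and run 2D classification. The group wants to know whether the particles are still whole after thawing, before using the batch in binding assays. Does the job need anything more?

Each particle image is a projection from whichever direction that particle faced when it froze. Small CDK–cyclin complexes can nearly all face one way on conventional grids, which smears a 3D map however pure the protein is. Before a long structural collection, I would therefore screen orientations in 3D and, if views were missing, try the published cryo-peptide beside a peptide-free control. But nobody needs a map here. Confirming that particles are intact doesn't require a complete set of views. I'll freeze in plain buffer and inspect the classes as planned.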